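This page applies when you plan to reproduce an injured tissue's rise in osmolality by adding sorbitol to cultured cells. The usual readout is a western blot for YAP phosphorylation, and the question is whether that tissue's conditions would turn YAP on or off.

Most people reach for 0.4 M, which raises YAP phosphorylation in HEK293T cells. Yet 0.1 M, resembling the regenerating mouse colon, lowers it through OXSR1 in HeLa cells within 20 minutes.

1. Subtract healthy from injured osmolality. Each mOsm/kg calls for about 1 mM sorbitol.
2. Blot phospho-S127 and total YAP after 20 minutes at 0, 0.1, 0.2 and 0.4 M, with equal serum and density, because the direction varies among labs.
3. Quantify CYR61 transcripts, since phosphorylation alone doesn't establish activity.
4. Base tissue conclusions on the dose from step 1.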